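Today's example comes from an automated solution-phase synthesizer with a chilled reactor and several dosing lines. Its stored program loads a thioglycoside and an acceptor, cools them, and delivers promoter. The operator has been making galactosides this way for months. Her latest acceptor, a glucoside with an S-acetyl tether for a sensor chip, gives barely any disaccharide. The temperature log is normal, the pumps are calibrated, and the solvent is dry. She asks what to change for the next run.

You might suggest putting a different promoter on the instrument. But think about what these promoters are chosen to do. They attack sulfur, and her program presents them with two sulfur compounds at once. That thioester looks harmless out on its tether, yet it probably reacts too. Whether the lines deliver NIS with triflic acid or p-toluenesulfenyl chloride with silver triflate, she can end up with next to nothing.

What she must edit is the dosing order. Let the donor use up the promoter while the acceptor is still in its vial. We call this preactivation, and it can bring a failed coupling up to roughly seventy percent.

Here is the new program, with everything counted against the donor. Load the donor at 0.1 molar in dry dichloromethane over activated four-angstrom sieves. Stir for thirty minutes and chill to minus 78 Celsius. Dose three equivalents of silver triflate in one-to-one ether and dichloromethane, and wait five minutes. Then dose 1.0 equivalent of the sulfenyl chloride. Should she allow a little extra? No, because any extra will be waiting for the thioester.

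Now program a pause. The color should vanish in seconds, and TLC should show no donor within about ten minutes. Otherwise, she stops and checks her reagents. Only after that check does a clean line slowly deliver 0.9 equivalent of acceptor in dichloromethane along the cold wall. Ramp to minus twenty over an hour, quench with diisopropylethylamine when the acceptor has gone, and filter through Celite.

I should say that the evidence is narrow and the mechanism unproven, so her first run should be small. She needs the right mass and the S-acetyl signals, near 2.3 ppm for proton and 195 for carbon, since a destroyed acceptor also disappears from a plate. And if the activated donor cannot outlast the pause, she should attach the sulfur later or move to an imidate.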